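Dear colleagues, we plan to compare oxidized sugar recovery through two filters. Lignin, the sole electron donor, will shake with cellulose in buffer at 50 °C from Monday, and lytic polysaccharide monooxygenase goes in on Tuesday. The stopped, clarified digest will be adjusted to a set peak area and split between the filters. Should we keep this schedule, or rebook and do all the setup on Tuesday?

Ingredients that stand together can change before use, much as mouse blood on ice loses arginine, probably to an enzyme. Here a warm day's wait can, for unknown reasons, reduce the later yield with nothing removed. Experience differs between labs, so anyone measuring yield should add fresh lignin, cellulose and enzyme together, and test any hold against that.

Your filters, though, receive the same liquid at a strength that you set. A lower yield cannot favour either one. Keep your schedule, filter the portions side by side, and send them with some unfiltered digest so that we can calculate each recovery.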